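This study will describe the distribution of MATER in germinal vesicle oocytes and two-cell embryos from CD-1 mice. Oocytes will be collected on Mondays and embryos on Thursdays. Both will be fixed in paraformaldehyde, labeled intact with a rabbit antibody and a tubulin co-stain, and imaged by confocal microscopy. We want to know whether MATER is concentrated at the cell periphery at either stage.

**Timing.** Each collection will be stained on the day it is fixed. Saving Monday's oocytes for a shared Thursday run would compromise the comparison, because even an overnight wait in buffer can give lattice proteins a false cortical ring. Overnight primary incubation, although intended to improve penetration, does the same.

**Preparation.** We will follow these steps.

1. Fix fresh cells for 30 minutes in 4% paraformaldehyde, then wash.
2. Permeabilize for 30 minutes in 0.5% Triton X-100.
3. Give three five-minute washes in PBS with 1% BSA and 0.5% normal serum.
4. Apply primary antibody immediately for one hour at room temperature.
5. Wash, apply secondary antibody for one hour at room temperature, wash, and mount.

Any unavoidable overnight pause will come after primary staining, in buffer at 4 °C.

**Measurement.** We will draw intensity profiles through unsaturated equatorial images. Each cell's score will be its mean cortical intensity divided by its mean interior intensity, with nuclei excluded. We expect oocytes to score about one. Embryos may show a gentle apical gradient that is real, since their lattices are denser there.

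**Control.** Findings vary among laboratories, and the size of the timing bias is poorly established. We will therefore split a collection at each stage, staining half at once and half after a night in buffer. A score that increases with the delay will be treated as an artifact. Normal tubulin labeling will not count as validation, because tubulin is much less affected.

**Decision rule.** We will report peripheral enrichment only if it occurs in promptly stained cells and is confirmed in paraffin sections or cryosections, where antibody reaches the interior directly.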